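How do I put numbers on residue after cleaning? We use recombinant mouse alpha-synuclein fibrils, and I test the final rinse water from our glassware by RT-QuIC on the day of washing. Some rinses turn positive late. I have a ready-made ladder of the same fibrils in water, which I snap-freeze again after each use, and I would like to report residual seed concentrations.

Most people would read the rinses off that ladder, but this could make the glassware look too clean. Freezing and thawing water-diluted fibrils can shorten lags, increasingly with repeated cycles and most at trace concentrations, so one correction factor will not work.

Make each ladder fresh in water from single-use concentrated aliquots. Fit its linear region to lag = a − b × log10(C), then solve for each rinse's C. The effect is not established for your mouse preparation, so check by running complete ladders together after zero, one and five cycles.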